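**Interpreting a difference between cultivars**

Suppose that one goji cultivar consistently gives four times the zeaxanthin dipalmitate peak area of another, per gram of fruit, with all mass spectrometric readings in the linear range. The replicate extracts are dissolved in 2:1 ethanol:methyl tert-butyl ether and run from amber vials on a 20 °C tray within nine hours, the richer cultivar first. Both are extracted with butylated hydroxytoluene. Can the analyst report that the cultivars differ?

Yes. Injection order matters for this compound when goji extracts wait in a chilled autosampler. At 10 °C, the ester's response shrinks by around a tenth with every hour, and a cultivar placed late in the sequence can look much poorer than it is.

These vials, however, stand at 20 °C, where the response is stable. The rest of the preparation is also suitable: the ether helps dissolve the ester, while amber glass and the antioxidant are a workable defence against degradation. Such conditions give acceptably steady carotenoid signals for about a day, and nine hours falls comfortably inside that period. There is therefore no reason to attribute the second cultivar's smaller peaks to its longer wait, or to repeat the sequence at a different temperature.

Process the data in the ordinary way. Convert areas to concentrations using the calibration, account for dilution and tissue mass, and calculate the mean and spread for each set of replicates. Report the roughly fourfold gap as a difference between the sampled cultivars.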